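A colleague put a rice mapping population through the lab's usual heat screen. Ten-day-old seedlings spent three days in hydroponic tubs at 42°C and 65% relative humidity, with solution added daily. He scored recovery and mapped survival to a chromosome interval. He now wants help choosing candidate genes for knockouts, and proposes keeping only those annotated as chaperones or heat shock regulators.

The shortlist assumes that the seedlings died of direct heat injury, which this screen cannot establish. His air had a vapor pressure deficit near 2.9 kPa. Over several days, transpiration can outrun uptake and kill shoots even in full tubs. The interval might therefore control stomata, and his filter would discard the responsible gene.

Before ordering constructs, he should heat lines carrying each allele at both 65% and near-saturated humidity. Humid air will probably spare more plants, because the water saved can outweigh the cooling lost. He should pilot a duration giving partial survival, run three independent experiments with about 50 seedlings per group, and score after ten days of recovery.

If the allele's advantage narrows in saturated air, genes affecting water retention belong on the shortlist. If some advantage persists, other protection, including chaperones, also deserves attention. Both can contribute.

Support for this humidity effect comes from a single genetic background, so he should confirm it by logging leaf temperature and following leaf water content for at least 36 hours.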